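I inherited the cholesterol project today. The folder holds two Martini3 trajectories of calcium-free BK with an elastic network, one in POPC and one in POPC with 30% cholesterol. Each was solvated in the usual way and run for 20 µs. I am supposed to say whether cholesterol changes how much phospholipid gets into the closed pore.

First I need to count cavity water. This pore usually dewets atomistically, yet the networked model can remain hydrated, admitting little lipid and showing a membrane preference that drying might erase. I will therefore run both membranes wet and dry, lightly restraining the backbone in each. Drying means deleting cavity water and adding a water-only penalty, ½k(R − r)², where distance r from the cavity centre is under R. I will start at 1.1 nm and adjust R and k until just the cavity empties. The slim evidence does not cover cholesterol, so I will report both comparisons.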